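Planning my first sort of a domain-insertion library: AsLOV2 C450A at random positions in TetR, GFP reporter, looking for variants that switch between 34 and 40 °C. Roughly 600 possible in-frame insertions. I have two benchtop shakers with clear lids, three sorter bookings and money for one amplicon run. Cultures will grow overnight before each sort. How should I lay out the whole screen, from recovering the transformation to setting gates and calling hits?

I'd use three alternating sorts: dim at 34 °C, bright at 40 °C, then dim at 34 °C again, selecting TetR that releases when warm. Check both shakers with dummy flasks. With clear lids, wrap all cultures in foil as a precaution, because hours of modest blue light can still switch C450A and hide a thermal response. Brief room light at the sorter is fine.

Recover for an hour in SOC, plate dilutions and grow the rest under selection. Aim for 100,000 transformants, since random insertion can leave only one in six correctly framed and oriented. Start each overnight from at least ten million cells, and freeze every pool.

Set gates using intact TetR and reporter-only controls grown at each temperature. First collect around 200,000 cells within the repressed gate. Next take cells clearly above it, up to the brightest 5%, then repeat the first gate. At the last booking, also sort bright cells from a parallel 40 °C culture.

Barcode the input and every sorted pool for your single run, making sure reads capture insertion junctions. Ideally carry two replicates throughout. Call hits with at least 50 input reads and enrichment in both final pools, favouring clusters of neighbouring sites.

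Finally, retest 48 to 96 colonies at both temperatures beside intact TetR, which reveals any heat sensitivity of the repressor itself.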